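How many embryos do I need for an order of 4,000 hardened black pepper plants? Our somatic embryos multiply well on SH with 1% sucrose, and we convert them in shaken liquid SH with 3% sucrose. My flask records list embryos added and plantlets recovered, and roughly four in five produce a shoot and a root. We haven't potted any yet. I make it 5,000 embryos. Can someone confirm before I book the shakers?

Your calculation leaves out survival in soil, which depends heavily on the conversion sugar. Sucrose tends to leave pepper plantlets glassy, with weak taproots. Expect to lose about half, even with an extra rooting passage on charcoal. Glucose produces sturdy, branched taproots that let nearly all establish, so change the sugar before sizing the batch.

1. Continue multiplying in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, because 3% glucose suppresses multiplication.
2. Make full-strength, hormone-free liquid SH with 30 g/L glucose and no sucrose. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in each 250 mL flask. Shake at about 25°C with 16 hours of light daily.
4. Supply fresh medium on day 15.
5. Around day 30, pot green, thick-rooted plantlets straight into equal parts sand and potting soil. Only poorly rooted ones need solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
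6. Keep the pots under moistened clear bags for 15 days, at about 25°C and 70% room humidity, with the same day length.

Run this first with at least three flasks of each sugar, counting the starting embryos and following both groups through hardening. Score taproot thickness, branching and glassiness, since a simple rooted count conceals the weakness. Choose the sugar giving more established plants per embryo, then calculate:

Embryos needed = 4,000 ÷ (conversion fraction × survival fraction).

Your present route could need around 10,000 embryos, whereas glucose might need little more than 4,000. Book the shakers using your own measured fractions. This advice rests on one laboratory's experience with closely related varieties in a controlled room, and a greenhouse may be less forgiving.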